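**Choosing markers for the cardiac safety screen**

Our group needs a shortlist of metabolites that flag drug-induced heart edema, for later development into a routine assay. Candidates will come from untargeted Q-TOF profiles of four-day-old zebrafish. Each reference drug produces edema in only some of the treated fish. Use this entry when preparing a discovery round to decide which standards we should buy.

1. Extract each scored larva alone in 500 µL of 80% isopropanol. A sensitive Q-TOF can return as many filtered features from one as from ten.
2. Check that locally with one, two and ten larvae before committing, because labs disagree. Unless singles clearly lose coverage, reserve pools for quality control.
3. Profile 8–12 fish per condition and rank candidates by comparing edematous with unaffected fish given the same dose. Mixed tubes would hide that contrast, so you could end up buying standards for markers of mere exposure.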